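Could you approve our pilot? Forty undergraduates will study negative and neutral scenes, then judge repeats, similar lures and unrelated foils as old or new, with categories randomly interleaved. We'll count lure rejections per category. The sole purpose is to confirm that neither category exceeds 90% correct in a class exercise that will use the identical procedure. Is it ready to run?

Fatigue is the obvious worry, but interleaving spreads it across both categories.

More interesting is that your correct answers have two sources. A total like that misleads when it's credited to one source and the groups differ in the other. People call a lure "new" when they spot a change, but also when the original never comes to mind. Studies of discrimination therefore need a separately scored "similar" response, which can reverse the order of emotional and neutral scenes.

You, however, only want to know how often students will press the correct key. Forgetting may well supply some of your rejections, and it will supply them in class too, so it belongs in the estimate. Run the old/new pilot as written, keep the timing and instructions identical to the exercise, and compare each category's rejection rate with your 90% limit.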